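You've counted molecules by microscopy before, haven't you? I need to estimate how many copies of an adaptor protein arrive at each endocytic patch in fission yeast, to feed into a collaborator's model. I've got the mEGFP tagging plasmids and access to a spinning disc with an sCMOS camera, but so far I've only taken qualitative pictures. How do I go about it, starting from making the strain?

I haven't done bench work myself, but I'd calibrate patch brightness against strains of known abundance.

Tag the endogenous gene by PCR targeting, usually at the C terminus with a flexible linker. Confirm both junctions, then check growth and patch lifetime. The cassette can change expression and so your counts, so compare levels with the untagged parent, using an antibody against the adaptor or RT-qPCR as a proxy. Request published standards carrying the same fluorophore, such as Fim1 and Acp2.

Grow everything, including untagged cells, to log phase in EMM5S at 25°C. Image with identical settings, starting around 100 ms exposures and five slices 0.5 µm apart every second. Correct for camera offset, uneven illumination and bleaching.

Track at least 50 isolated patches contained within the stack, subtract local background and convert summed intensity using the standards' published peak counts. Repeat on three days, and give your collaborator aligned time courses with calibration uncertainty, noting that these measure molecules present, so turnover makes total arrivals higher.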